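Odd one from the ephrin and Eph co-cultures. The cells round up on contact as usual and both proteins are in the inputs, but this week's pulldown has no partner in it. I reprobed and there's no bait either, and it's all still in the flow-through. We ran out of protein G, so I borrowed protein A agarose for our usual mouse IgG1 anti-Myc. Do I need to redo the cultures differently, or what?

Your cultures are fine, and the beads are almost certainly the problem. Mouse IgG1 binds protein A weakly in ordinary lysis buffer, so the antibody and bait stayed in the flow-through.

If you kept that flow-through cold or frozen, you may be able to rescue it. Add 20 to 30 µl of protein G or anti-mouse IgG bead slurry, rotate for one to two hours at 4°C, and wash as usual. The anti-Myc is already in there. Directly coupled anti-Myc beads are better used on fresh lysate, where free antibody won't compete.

If protein A is all you have, preload it with about 5 µg of rabbit anti-mouse IgG for an hour, wash, and use that as a bridge. A rabbit anti-Myc would also work on fresh lysate. I'd avoid the high-salt, pH 9 buffers that improve IgG1 binding, as they could disturb your complex.

Run input, flow-through and eluate together, and check the bait first. It should now appear in the eluate and drop in the flow-through. If the bait comes back without its partner, the complex may have fallen apart during storage, so repeat the same co-culture and use fresh lysate with the right beads.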